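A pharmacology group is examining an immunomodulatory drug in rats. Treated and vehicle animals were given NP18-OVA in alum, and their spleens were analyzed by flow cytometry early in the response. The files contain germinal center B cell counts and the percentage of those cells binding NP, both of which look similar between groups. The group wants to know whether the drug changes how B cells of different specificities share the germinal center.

Let N and V be the frequencies of NP and OVA binders. Competition sets their ratio, R = N/V, so NP's share of the two populations is R/(1 + R).

Suppose the drug doubles the leader's advantage. Starting from R = 2, that share climbs from 67% to 80%. Starting from R = 50, it creeps from 98% to 99%, which animal variation will hide. Dense haptenation gives NP binders enough avidity to approach the second case, so the existing files cannot settle the question.

It follows that R must be brought nearer to 1, and V must be measured. Pilot lighter conjugates in untreated rats, staining germinal center cells with NP-PE and OVA tetramers in parallel tubes. Start around 3 and 9 NP per OVA, although these are mouse values and the switch may lie elsewhere. Keep one OVA-dominant and one NP-dominant preparation, each with a measurable minority.

Then compare drug with vehicle, using each rat's V/N for the former and N/V for the latter. Stronger dominance raises both ratios, whereas a preference for one antigen moves them oppositely.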